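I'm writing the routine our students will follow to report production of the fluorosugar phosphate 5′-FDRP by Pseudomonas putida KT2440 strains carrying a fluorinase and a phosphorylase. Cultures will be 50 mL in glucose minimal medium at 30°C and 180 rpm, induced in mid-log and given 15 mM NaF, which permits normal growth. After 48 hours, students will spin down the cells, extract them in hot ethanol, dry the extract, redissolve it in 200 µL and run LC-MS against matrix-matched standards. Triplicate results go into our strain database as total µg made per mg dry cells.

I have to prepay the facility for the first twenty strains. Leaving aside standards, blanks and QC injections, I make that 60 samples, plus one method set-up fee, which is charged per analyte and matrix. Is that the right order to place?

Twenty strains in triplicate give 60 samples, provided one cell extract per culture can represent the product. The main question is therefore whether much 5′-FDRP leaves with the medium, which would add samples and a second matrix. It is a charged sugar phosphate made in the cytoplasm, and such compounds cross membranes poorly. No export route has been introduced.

Charge only keeps a compound behind an intact membrane, however, and these cells will spend 48 hours in fluoride, probably much of it in stationary phase. A normal growth curve cannot exclude a leaky subpopulation or a native transporter. At a typical 1 mg of dry cells per mL and 2 µL of cell water per mg, a flask holds 0.1 mL inside cells against 50 mL outside. Medium at one five-hundredth of the internal concentration would contain half the product, so pellets alone cannot establish a total.

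How much really escapes cannot be calculated from these facts. Limited experimental evidence for this host and product indicates that most 5′-FDRP ends up in the medium, with very little in cell extracts. Fluoride damages membranes even when growth looks normal, although leakage remains only a suspected exit route. Running both fractions from the first triplicate will show the split.

The order should be for 120 samples and two set-up fees, covering 60 cell extracts and 60 supernatants, each with standards in its own matrix. Students should keep the medium after spinning and record its volume, scale both measurements to the whole culture, and add them before dividing by dry mass.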